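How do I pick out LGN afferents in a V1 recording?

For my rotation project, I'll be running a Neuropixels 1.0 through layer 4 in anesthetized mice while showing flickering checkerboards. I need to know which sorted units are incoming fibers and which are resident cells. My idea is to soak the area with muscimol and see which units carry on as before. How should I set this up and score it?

Best answer: Score whether they carry on at all. A big dose here costs thalamic axons about 80% of their firing on average, so demanding the original rate would reject genuine afferents. Labs' results are mixed, so check the loss on your rig.

First flag good-quality clusters by shape. Average up to 50,000 spikes, correct channel timing offsets, clip at 5 µV and find second peaks exceeding 1 ms and 10 channels.

Take a baseline, ideally with vehicle too. Inject 100 nL of 2.5 mM muscimol by the probe, wait about 5 minutes and redose if resident cells remain active. Flagged units that still spike among nearly silent neighbors are putative axons, whether they slow or not. If everything stops or everything continues, review dose and spread.

Muscimol alone can't identify an individual unit, so keep the cortex suppressed and inject 100 nL of 100 µM tetrodotoxin into the dorsal LGN. Persistent firing suggests a miss or another source. Accept the flagged units whose remaining spikes almost entirely disappear.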